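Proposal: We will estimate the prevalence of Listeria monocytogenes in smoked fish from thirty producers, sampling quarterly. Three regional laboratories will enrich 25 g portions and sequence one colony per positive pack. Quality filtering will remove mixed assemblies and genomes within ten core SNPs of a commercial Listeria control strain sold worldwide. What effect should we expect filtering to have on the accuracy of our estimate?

Review: Your second filter assumes that an organism distributed to countless benches has no near-identical relatives anywhere else. That assumption can fail. Descendants of the Salmonella control ATCC 14028 occur in food, animals and patients with core genomes indistinguishable from stocks, perhaps because fresh escapes keep replacing ones that die out.

Whether your Listeria control circulates is an open question, as some other Salmonella laboratory strains show little or ambiguous sign of doing so. If it does, the filter will discard truly positive packs along with false ones, lowering the estimate and possibly clearing a producer who has a problem.

Please don't let the match alone establish contamination. First examine the control's closest database relatives and confirm their sources with the submitters. Recovery by independent laboratories that don't use it would support circulation. For each matching isolate, obtain the handling laboratory's control records, and inspect the full assembly for engineered markers or newly acquired plasmids and prophages, recognising that their absence is uninformative. Have another laboratory test a fresh pack from the same lot. Meanwhile, retain the positive provisionally, with its source reported as unresolved.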